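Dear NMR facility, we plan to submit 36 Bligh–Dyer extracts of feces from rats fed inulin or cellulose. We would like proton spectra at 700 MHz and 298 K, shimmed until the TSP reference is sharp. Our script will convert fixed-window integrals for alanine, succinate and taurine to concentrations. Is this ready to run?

Your script credits everything in a window to one compound. When a complex sample contributes its own signal there, that gets counted too. Microscopists meet this when a chloroplast's natural glow passes for a green protein tag.

Your equivalent is broad background at 1–5 ppm, which Bligh–Dyer fecal extracts can retain even with sharp TSP and metabolite lines. It inflates integrals unequally between samples, so it could invent a diet effect.

Please send ultrafiltered fecal water for all samples instead. Rinse 3 kDa filters ten times to remove glycerol, then spin at 14,000 × g for 30 minutes at 4 °C. If you cannot filter everything, filter matched aliquots from both diets, and we will tune a local-minimum baseline subtraction against them before you integrate.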